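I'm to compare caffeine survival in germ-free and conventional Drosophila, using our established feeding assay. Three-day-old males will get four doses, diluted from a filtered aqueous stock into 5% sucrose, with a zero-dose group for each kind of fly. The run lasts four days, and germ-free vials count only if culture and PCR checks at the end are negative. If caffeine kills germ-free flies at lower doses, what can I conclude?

Contamination is the obvious worry, but the final checks cover it. What gives me pause is handing an inherited recipe to animals lacking their microbes, since a normally harmless ingredient can then turn harmful. Static gut cell cultures with an oxygen-poor upper chamber can show this, inexplicably breaking down under bile that they tolerate when bacteria are present.

In flies, the known offender is 2.5% DMSO, which can kill germ-free adults unaided and make the test compound look worse. For that to happen, there must be a solvent riding in with the drug. My stock is made in water, so dosing adds only caffeine, and the zero-dose groups cover life on sucrose.

I could conclude that germ-free males are more sensitive to this caffeine diet, though not that bacteria degrade caffeine. I'll run the established assay unchanged and compare each curve with its own baseline.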